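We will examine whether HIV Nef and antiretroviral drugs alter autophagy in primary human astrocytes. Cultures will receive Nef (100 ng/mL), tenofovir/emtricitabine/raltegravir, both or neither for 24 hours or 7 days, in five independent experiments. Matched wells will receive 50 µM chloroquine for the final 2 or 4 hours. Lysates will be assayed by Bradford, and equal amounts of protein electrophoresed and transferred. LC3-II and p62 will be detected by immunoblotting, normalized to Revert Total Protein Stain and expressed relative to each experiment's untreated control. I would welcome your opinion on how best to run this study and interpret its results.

Total protein normalization assumes that staining is linear and that bulk protein composition is broadly similar between samples, as in ordinary cell line lysates. Primary astrocytes meet these conditions. Reactive cells may increase GFAP or vimentin, but even doubling a protein that makes up roughly 5% of a lane shifts normalization by only about 5%. A false 1.5-fold marker increase would require staining per microgram to fall by a third, which is unlikely. Each experiment's own control also absorbs baseline differences between cultures.

The flux assay further assumes that chloroquine blocks degradation without dominating LC3 lipidation itself. It can promote lipidation on endolysosomes, but short, matched exposures limit this concern, and the two time points show whether accumulation is continuing or has plateaued.

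The study can run as planned, with blots quantified in their linear range. Flux should be calculated as LC3-II with chloroquine minus LC3-II without it, for each treatment and duration. Greater accumulation indicates increased flux. Reduced accumulation with high basal LC3-II suggests impaired degradation, while reduced accumulation with low or normal basal levels suggests reduced autophagosome formation. Changes in p62 are supporting evidence, since its synthesis can also change, especially over seven days.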